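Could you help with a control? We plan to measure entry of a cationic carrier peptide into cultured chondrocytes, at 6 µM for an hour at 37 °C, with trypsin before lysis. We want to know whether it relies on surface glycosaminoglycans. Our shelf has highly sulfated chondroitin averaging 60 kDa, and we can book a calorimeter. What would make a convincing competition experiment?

Think first about the length of that competitor. Something with a row of binding sites can act as a scaffold as well as a sponge. When its partner is in surplus, the two may build particles, and cells can take those in even as the free partner is depleted.

Your chondroitin is the possible scaffold. At 10 µg/mL it supplies only 0.17 µM chains, one for every 36 peptides. Extra entry in particles could mask or outweigh competition, making a real dependence on surface sugars seem absent.

With a homeodomain, long heparin in short supply can increase uptake severalfold, probably by endocytosis of aggregates, whereas an excess inhibits. Highly sulfated chondroitin behaves similarly. Your peptide may not, since another is inhibited even by low-dose heparin, for unknown reasons.

Use the calorimeter to find n, the number of peptides bound per chain. Sites will match peptide at 360/n µg/mL, and your competition control should have at least three times that. If n were 12, those doses would be 30 and 90 µg/mL, and I would run 0, 3, 10, 30, 90 and 270. Examine peptide alone and both ends of the series by dynamic light scattering, and dose without spinning. Attribute any rise to aggregate endocytosis only if particles accompany it, short fragments fail to produce it, and it reverses at 4 °C relative to peptide alone at 4 °C.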